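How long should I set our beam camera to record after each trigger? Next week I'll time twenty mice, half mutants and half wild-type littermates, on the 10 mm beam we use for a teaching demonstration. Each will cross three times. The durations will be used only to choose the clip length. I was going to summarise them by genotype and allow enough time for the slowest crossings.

Your plan is fine. Timing can mislead when it is used to judge coordination, because mice of at least one mildly impaired line often crawl across as quickly as others walk. That pattern varies between labs, so anyone making such a judgement should check crossing style in their own videos.

You only need to know how long a crossing lasts, and the timer measures that correctly however the mouse moves. Calculate the median and range for each genotype, take the longest duration, add a few seconds of margin, and use that as your clip length.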